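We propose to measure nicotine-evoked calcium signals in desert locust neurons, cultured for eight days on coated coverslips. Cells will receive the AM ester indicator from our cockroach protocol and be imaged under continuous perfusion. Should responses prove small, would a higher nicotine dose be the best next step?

Your readout assumes that a reporter will occupy the same compartment in a new host. Anything stranded away from its target looks ineffective. Guide RNAs for the RNA-cutting enzyme Cas13, for instance, can seem badly designed when they merely remain in the nucleus while their targets are outside it.

Here the dye must stay in the cytosol. If it leaves, responsive neurons will seem insensitive at any dose.

Cultured migratory locust neurons quickly compartmentalise and export several common AM dyes, and I suspect that your species might too. Try Cal-520 AM next, since it works in that relative, at 8 µM for 90 minutes at 30 °C. Challenge both dyes with 5 µM calcimycin, an ionophore that bypasses receptors, and vary nicotine only with a dye that responds strongly.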